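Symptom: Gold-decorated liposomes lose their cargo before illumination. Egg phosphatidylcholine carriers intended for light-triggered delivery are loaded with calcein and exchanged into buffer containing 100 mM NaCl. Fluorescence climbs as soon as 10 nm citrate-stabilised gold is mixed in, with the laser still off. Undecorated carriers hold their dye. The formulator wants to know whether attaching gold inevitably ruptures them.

Likely cause: Gold and salt may be acting together. Citrate-stabilised gold can bind and bend phosphocholine bilayers with little leakage in low salt, yet release dye rapidly in saline. Undecorated carriers show only that salt is harmless without gold. The mechanism is unsettled, and the evidence concerns DOPC and POPC, so check your egg lipid directly.

Action:

1. Exchange one carrier batch into buffered sucrose.
2. Prepare sucrose and NaCl media with the same buffer and pH, each matched to the measured internal osmolarity.
3. Record fluorescence in both, with and without gold, at a fixed particle-to-lipid ratio.
4. Add Triton and calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), taking the blank from the corresponding medium.
5. Exclude protection by sucrose by omitting both osmolytes, with a separate blank for osmotic leakage.

Interpretation: Loss confined to NaCl is salt-dependent, whereas loss in both media does not require added salt. Confirm attachment by electron microscopy and check aggregation by light scattering. Even if sucrose stops the loss, the saline result still matters for delivery in the body.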